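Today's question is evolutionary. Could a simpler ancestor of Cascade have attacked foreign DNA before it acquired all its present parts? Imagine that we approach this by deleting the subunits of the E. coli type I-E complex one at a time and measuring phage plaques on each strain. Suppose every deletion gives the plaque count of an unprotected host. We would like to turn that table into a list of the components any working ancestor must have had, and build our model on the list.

Each number in that table arises when a phage infects a cell, multiplies and spreads until we can see a clearing. A full count tells us that the defence failed to stop this. Our model needs to know something else, namely whether any interference remains.

Those answers can differ. With induced cas genes and a supplied guide, E. coli lacking Cas6e gives no protection against M13 plaques, yet takes up a target plasmid with about a tenth of the control yield of colonies. Repeated rounds of infection may mask the weak activity, or the phage may outrun scarce Cascade in the very first cell. For the other subunits the matter is open, so their rows stay unresolved. One false "essential" would make us reject a simpler complex that works.

Here is how we fill in the table. First, we make three plasmids, all compatible with any guide plasmid. We need an empty vector, a target bearing the protospacer and a functional PAM, and an escape version with one protospacer mutation that abolishes targeting.

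Second, we give the processing-nuclease mutant a guide that needs no processing, such as a transcript ended by a terminator.

Third, we induce the cas genes in every mutant and the parent before making competent cells. For promoters responsive to IPTG and arabinose, we start at 1 mM of each.

Fourth, we electroporate 10 ng of each plasmid separately, select for it, and calculate colonies per microgram, with at least three repeats.

Fifth, and most important, we compare target with escape and empty within each strain. The parent should drop roughly 100-fold. A drop confined to the target cannot be blamed on poor competence or the mere presence of an insert. No drop, beside a working parent, means interference is undetectable under these conditions.

We then strike from our required list every subunit whose deletion leaves a target-specific drop, and build the model from the corrected table.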